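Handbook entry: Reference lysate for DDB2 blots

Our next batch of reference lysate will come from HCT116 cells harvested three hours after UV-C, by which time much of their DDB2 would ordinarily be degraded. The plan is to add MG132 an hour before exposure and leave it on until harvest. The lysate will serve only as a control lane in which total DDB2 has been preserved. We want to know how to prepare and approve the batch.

A total-DDB2 blot reports how much protein survives, whatever the reason for its survival. MG132 pretreatment causes trouble in assays of UV-induced DDB2 ubiquitylation, which it suppresses in human cells. Because laboratories' findings are mixed, those assays call for a drug-versus-vehicle check with and without UV. This batch only needs its DDB2 protected from degradation, so use MG132 as usual.

1. Add MG132 an hour before irradiation and keep it in the recovery medium, so the proteasome is inhibited throughout.

2. Prepare an unirradiated MG132 dish and a pair of vehicle dishes, one of them irradiated. These show the starting levels and the normal loss.

3. At three hours, lyse whole cells in SDS sample buffer, so that chromatin-bound DDB2 is included.

4. Divide DDB2 by a total-protein stain to correct for loading. Then divide each irradiated value by its unirradiated counterpart to find the fraction remaining.

5. Once the blot shows that the MG132 sample has kept its DDB2 while the vehicle sample has lost it, aliquot the batch and freeze it.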